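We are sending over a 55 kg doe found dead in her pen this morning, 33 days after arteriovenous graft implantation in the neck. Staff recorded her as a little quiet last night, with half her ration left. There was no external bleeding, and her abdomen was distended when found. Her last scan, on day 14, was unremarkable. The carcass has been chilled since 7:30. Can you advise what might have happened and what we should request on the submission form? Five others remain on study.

My first suspicion is an acute gut problem, particularly enterotoxemia, rumen acidosis or bloat, with a graft complication close behind. Only necropsy will separate them, and the distension means little by itself because the rumen keeps producing gas after death. The main graft concerns are infection with sepsis or endocarditis, pulmonary embolism, concealed hemorrhage and heart failure from the shunt. If both sides were grafted, add brain edema from narrowing of both jugulars, which drain the head. That doesn't occur consistently, so have the pathologist check. Pneumonia is also possible, and a bleeding or perforated abomasal ulcer moves up the list if she received aspirin or other NSAIDs. A normal day 14 scan excludes none of these.

Phone ahead for a necropsy today and keep her chilled, not frozen, since gut lesions and toxins deteriorate quickly. Leave the neck undisturbed.

On the form, I'd write: "Full necropsy with histopathology, including brain for edema. Examine and photograph each graft in situ for patency, rupture and infection, and check both jugulars for stenosis. Culture graft and perigraft tissue aseptically, then remove en bloc with both anastomoses and outflow vein and fix in formalin. Open pulmonary arteries and examine heart valves. Culture lung and spleen. Check rumen pH, esophageal bloat line, abomasum for ulcers and Haemonchus, and urine glucose. Collect ileal contents for Clostridium perfringens epsilon toxin testing. Retain frozen liver, kidney and rumen contents. Please state whether death appears device related, phone with gross findings, and return the explant."

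Attach the graft material and location, operative report, medications, clostridial vaccination history, recent feed changes and the time she was last seen alive. Save samples of the current feed.

Have your vet examine the other five today, including temperature, eyelid color, rumen activity, graft and jugular ultrasound, CBC and fibrinogen. Narrowing on both sides needs prompt attention even in a bright goat. Check their vaccinations, review any antithrombotics, and report the death to your animal care committee. Until you have results, check them at least twice daily and treat quietness or a half-eaten ration as reason to call the vet immediately, since that was her only warning. Head swelling or neurological signs are also emergencies.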